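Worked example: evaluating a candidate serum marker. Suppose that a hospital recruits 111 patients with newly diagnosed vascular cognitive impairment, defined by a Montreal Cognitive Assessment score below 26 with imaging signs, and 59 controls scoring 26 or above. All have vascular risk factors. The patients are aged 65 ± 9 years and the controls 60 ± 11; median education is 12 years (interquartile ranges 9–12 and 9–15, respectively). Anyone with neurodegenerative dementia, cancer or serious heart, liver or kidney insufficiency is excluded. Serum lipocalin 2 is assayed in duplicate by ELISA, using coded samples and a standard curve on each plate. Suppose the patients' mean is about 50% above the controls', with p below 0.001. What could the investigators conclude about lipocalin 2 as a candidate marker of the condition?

The first thing I would weigh is that your patients are about five years older than the controls and somewhat less educated. Lipocalin 2 tends to rise with age, partly through declining kidney function and low-grade inflammation, so some of the gap could come from recruitment. But for five years to explain a 50% difference, the concentration would have to rise about 8% a year, more than doubling each decade. A plausible age trend is much shallower, contributing perhaps 5% or so over that interval as a rough estimate. Education could act only indirectly, through health and lifestyle, and the groups have the same median and broadly overlapping ranges. It might move a few people across the cognitive cutoff, but patients also needed imaging signs, and such misclassification would tend to dilute a real difference.

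Kidney function deserves its own thought, because lipocalin 2 is cleared renally and excluding serious insufficiency leaves milder impairment in the sample. However, explaining the whole gap would require substantially poorer filtration across the patient group. With vascular risk factors in both groups and serious kidney disease excluded, a modest contribution is much more likely. A regression including age, education and estimated filtration rate would refine the estimate, and I would expect most of the difference to remain.

The investigators can reasonably conclude that serum lipocalin 2 is higher in patients with vascular cognitive impairment than in cognitively unimpaired people with vascular risk factors, and that it is a credible candidate marker. They should report the difference with its confidence interval, both crude and adjusted. A difference in means does not establish causation, prediction of future decline or specificity against other dementias. Its usefulness for individual diagnosis depends on how much the distributions overlap, so the next step is to estimate sensitivity and specificity and validate a threshold in an independent clinical sample.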